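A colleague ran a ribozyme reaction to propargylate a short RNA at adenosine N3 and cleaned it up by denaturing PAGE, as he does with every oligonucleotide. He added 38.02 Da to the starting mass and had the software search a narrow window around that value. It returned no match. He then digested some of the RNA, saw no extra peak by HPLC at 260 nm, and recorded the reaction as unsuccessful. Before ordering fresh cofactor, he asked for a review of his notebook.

Neither check shows that the reaction failed, because the product to expect after this gel is at +28 Da. An alkyl group on N3 makes C2 electrophilic, and water opens the ring there. The formamide that forms then loses its formyl group, leaving a stable aminoimidazole. For propargyl, little or nothing of the earlier forms should remain after purification. He should proceed as follows.

1. Recalculate the targets. For an alkyl increment Δ, the shifts are Δ, Δ + 18.01 and Δ − 9.98. For propargyl, use +38.02, +56.03 and +28.03 Da.

2. Search the existing spectrum at +28.03 first. Allowing only for added water would miss the product again. Had he used methyl or allyl, which convert partially, he would need to allow for all three species at once.

3. Repeat the reaction on a small scale and measure an immediate crude aliquot, the gel-purified strand and untreated RNA. A change from +38 to +28 points to ring opening and deformylation. He should not assign it as two methyl groups, an added formyl group or a broken alkyne.

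4. Run a small copper-catalysed click reaction with biotin azide and look for a slower band on a gel. The +28 product keeps its reactive handle.

5. If doubt remains, analyse the digest by positive-mode LC-MS, extracting m/z 296.13 for the final product, 324.13 for the formamide and 306.12 for the intact adduct. His UV trace was inconclusive because the product apparently absorbs weakly and can elute with guanosine, leaving reduced adenosine as the only sign. A lasting 306.12 peak calls for retention-time comparison with the stable N1, N6 and 2′-O isomers.

The pathway has been inferred in short RNAs, and neither its speed nor the responsible purification step is established. If he changes the cleanup, he should search for all three forms again.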